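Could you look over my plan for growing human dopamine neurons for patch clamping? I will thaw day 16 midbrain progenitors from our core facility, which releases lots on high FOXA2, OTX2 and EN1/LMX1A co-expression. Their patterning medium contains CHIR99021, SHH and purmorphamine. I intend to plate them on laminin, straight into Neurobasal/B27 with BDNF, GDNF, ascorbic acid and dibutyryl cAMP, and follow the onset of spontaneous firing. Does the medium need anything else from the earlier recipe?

Your maturation medium needs none of those patterning factors.

The one I would think about at an earlier stage is purmorphamine. People sometimes remove it partway through patterning because nearly every cell has FOXA2, although EN1 can still be scarce. Continuing it substantially increases the day 13 EN1-positive share in at least one human line, without shifting the high percentages of FOXA2, LMX1A or OTX2. For a culture short of EN1, I would keep it at 2 µM to the end of patterning and assess EN1 and LMX1A together.

Your cells have finished patterning, and the core already requires high co-expression of those two markers. There is no EN1 shortfall to correct, and the core should keep its schedule.

Thaw according to the core's instructions, count viable cells and plate on laminin at the recommended density. Feed with gentle partial medium changes, and reserve sister coverslips for routine TH and MAP2 staining at your recording ages. Go straight into the maturation medium you listed, without purmorphamine.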